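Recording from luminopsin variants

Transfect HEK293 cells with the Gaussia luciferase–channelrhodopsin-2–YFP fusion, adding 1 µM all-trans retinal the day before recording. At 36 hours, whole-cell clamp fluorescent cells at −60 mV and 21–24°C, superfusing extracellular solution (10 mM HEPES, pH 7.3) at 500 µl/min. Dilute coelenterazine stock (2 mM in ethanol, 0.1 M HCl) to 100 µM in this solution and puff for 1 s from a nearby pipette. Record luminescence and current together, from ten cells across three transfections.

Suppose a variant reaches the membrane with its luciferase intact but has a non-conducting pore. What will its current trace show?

Our amplifier reports current through any open channel, so let's see what else the puff delivers. Diluting 2 mM stock to 100 µM is a twentyfold dilution, leaving 5% ethanol and 5 mM HCl.

HEPES has a pKa near 7.5, so at pH 7.3 only about 4 mM is available to accept protons. The acid exhausts it, taking the puff to roughly pH 4 unless another buffer is present. HEK293 cells commonly express endogenous ASIC1a channels, which open below about pH 6.9. Mixing with the bath will soften the drop, but a nearby pipette largely replaces the solution around the cell. The ethanol could also disturb the membrane, although acid is the stronger concern.

We should therefore expect an inward current despite the dead pore, roughly tens to hundreds of picoamps, rising quickly and desensitising over a second or two. It could overlap the luminescence, which the acid may itself dim, and make the variant look functional.

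We can confirm this with matched acidic vehicle, untransfected cells and amiloride block. To test the variant properly, we should use a more concentrated or water-soluble stock and verify pH 7.3 just before puffing. We should then see light with an essentially flat current trace.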